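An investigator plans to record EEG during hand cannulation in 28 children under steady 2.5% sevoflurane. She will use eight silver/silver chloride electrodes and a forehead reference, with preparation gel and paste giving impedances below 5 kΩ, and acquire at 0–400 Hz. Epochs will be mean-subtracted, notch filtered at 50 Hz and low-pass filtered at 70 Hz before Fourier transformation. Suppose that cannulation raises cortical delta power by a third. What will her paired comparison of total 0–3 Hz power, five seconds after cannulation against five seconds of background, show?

Because this band reaches down to zero, we need to ask what else lands in it. Subtracting each epoch's mean removes a constant electrode offset, but a drifting baseline or a skin potential triggered by the needle would survive and add low-frequency power.

Let's put rough sizes on that. Children under 2.5% sevoflurane have large slow waves, perhaps 50 µV root mean square, giving 2,500 µV² of power. A one-third rise adds about 800 µV². To match it, a linear drift would have to cover about 100 µV within five seconds, and do so specifically after cannulation. Settled silver/silver chloride electrodes usually drift far less, and steady drift would contribute similarly to both epochs.

A sympathetic skin response could be locked to the stimulus, and the forehead reference could spread it across channels. However, preparing the skin to below 5 kΩ largely short-circuits the epidermal barrier that generates these potentials, and anaesthesia strongly suppresses the sweating response. Blinks and head movements should also be scarce. An artefact large enough to rival the cortical change is therefore unlikely, and an occasional large excursion would be visible in the raw trace.

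We should expect her paired comparison to show increased 0–3 Hz power after cannulation, by about a third or slightly less if background drift adds to both measurements. Five-second estimates will vary between children, but the group increase should reflect cortical delta. Finding that it persists in the 1–3 Hz bins would be an easy confirmation.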